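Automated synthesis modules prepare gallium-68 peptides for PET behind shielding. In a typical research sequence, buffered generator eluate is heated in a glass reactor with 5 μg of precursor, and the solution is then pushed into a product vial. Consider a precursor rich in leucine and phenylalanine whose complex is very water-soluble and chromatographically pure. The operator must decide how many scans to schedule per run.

Schedule from the activity that leaves the reactor. At this mass, untreated glass can hold over 80% of a peptide with hydrophobic residues, even a water-soluble one, and chromatography cannot reveal it. Fit a silanized reactor and try 15 and 30 μg of precursor against the original setup. Because the loss is poorly documented, assay the drained reactor and divide decay-corrected delivered activity by starting activity. Choose a mass that delivers reliably, then check biodistribution. Modest carrier need not weaken images, since tumor uptake can peak at intermediate molar activity.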